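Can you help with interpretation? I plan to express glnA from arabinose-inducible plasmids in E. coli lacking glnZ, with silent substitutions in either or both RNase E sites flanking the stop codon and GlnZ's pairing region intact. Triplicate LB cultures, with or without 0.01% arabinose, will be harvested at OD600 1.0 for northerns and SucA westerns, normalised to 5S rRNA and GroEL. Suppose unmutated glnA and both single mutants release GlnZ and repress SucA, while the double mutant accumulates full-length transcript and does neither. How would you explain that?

GlnZ most likely has to be cut out of the glnA mRNA to repress SucA, and either RNase E site is sufficient to release it.

Each single mutant retains one usable site, so it still produces functional GlnZ. Losing both blocks processing, which explains why the full-length transcript accumulates as the small RNA disappears. That transcript still carries the intact pairing region, so the sequence evidently works poorly while it remains part of the mRNA.

The substitutions could conceivably impair repression by spoiling expression or pairing directly. However, the accumulated transcript shows that the double mutant is expressed, the pairing sequence is untouched, and each set of substitutions permits repression on its own. An unrelated defect appearing only in combination, exactly when processing fails, is a much less economical explanation. Silent changes also preserve the GlnA protein sequence, while the glnZ deletion removes any chromosomal contribution and the uninduced cultures provide each plasmid's baseline.

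The two sites therefore act redundantly in a processing step that converts the glnA 3′ UTR into an active repressor.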